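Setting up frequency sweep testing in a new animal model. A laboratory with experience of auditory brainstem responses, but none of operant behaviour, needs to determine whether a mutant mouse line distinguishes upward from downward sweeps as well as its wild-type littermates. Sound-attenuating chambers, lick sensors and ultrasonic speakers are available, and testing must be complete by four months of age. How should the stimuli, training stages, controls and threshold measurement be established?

I'd use a go/no-go licking task, starting at seven weeks with about 12 to 15 mice per genotype, tested blind. Pilot a few wild types first, since sweep direction can take weeks to learn.

- Start with 100 ms logarithmic sweeps between 8 and 16 kHz, with 5 ms ramps, calibrated to 70 dB SPL. This limits the effect of early high-frequency loss in backgrounds such as C57BL/6.

- Add valves delivering about 4 µl of water. Under approved restriction, weigh daily and maintain about 85% of expected weight, allowing for growth.

- Allow one week for habituation and licking, one for responding to the target, and three to four for discrimination. Run 200 to 300 trials daily, with five-second timeouts for false alarms, until d′ exceeds 1.5 on three consecutive days.

- Counterbalance the rewarded direction. Gradually rove level by 5 dB and centre frequency by half an octave either way, and include probes with matched starting frequencies to expose pitch shortcuts. Record brainstem responses before and after to identify hearing loss.

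- Spend two weeks interleaving five or six sweep extents with easy trials, taking threshold at d′ = 1. Discard sated trials at the session's end, and report learning speed separately.

If training stalls, try prepulse inhibition of startle using a change in sweep direction. It needs a startle platform and measures change detection, but requires no learning.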